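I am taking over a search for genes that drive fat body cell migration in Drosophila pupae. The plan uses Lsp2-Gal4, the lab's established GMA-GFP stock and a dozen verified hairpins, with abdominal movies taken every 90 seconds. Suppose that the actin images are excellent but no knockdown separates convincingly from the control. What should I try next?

Before ordering stronger hairpins, I should ask what every cross shares. All have a tracer bound to the system whose defects I am seeking. A tracer can move the starting point and change how a defect shows itself. In yeast, a tagged prion fragment can wipe out a mutation's effect on aggregate size, possibly by drawing in chaperones, so the negative result repeats perfectly well.

My tracer is GMA-GFP, which alters these cells' speed, apparently downwards. My controls would already be perturbed. I don't know that this masks knockdowns, but genuine effects can be as small as 15%, and I could abandon good candidates.

Excellent images would not reassure me. Utrophin-GFP advertises its slowing with abnormal bundles and meshwork, whereas GMA-GFP changes speed without them, however long we have used it. I would rebuild with LifeAct-GFP, which shows no significant speed effect with this driver. First I would track nuclear mCherry with and without it, in about twenty pupae each for three hours, keeping tracks of at least 90 minutes. If the bias is small compared with 15% and actin dynamics are normal, I would retest the hairpins in that background.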